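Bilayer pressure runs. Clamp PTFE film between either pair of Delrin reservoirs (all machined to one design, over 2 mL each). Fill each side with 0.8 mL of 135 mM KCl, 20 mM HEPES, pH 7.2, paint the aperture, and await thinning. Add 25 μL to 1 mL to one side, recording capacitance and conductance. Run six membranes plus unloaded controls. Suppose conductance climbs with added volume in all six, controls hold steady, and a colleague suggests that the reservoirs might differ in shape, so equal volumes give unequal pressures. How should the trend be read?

Let's turn volume into pressure. With a cross-section of roughly 1 cm², 25 μL gives about 2.5 Pa and 1 mL about 100 Pa. We reach at most 1.8 mL, so nothing overflows, and water crosses the bilayer far too slowly to relieve the head.

Now we set shape against that fortyfold range. Reservoirs machined to one design probably differ in cross-section by a percent or so. Even a taper would only bend the pressure axis, because more liquid always raises the level. Each membrane also stays in one chamber throughout its run, so differences between chambers cannot create its upward trend.

What does the membrane do? If we assume a 100 μm aperture and a tension of a few mN/m, it approaches a hemisphere at around 100 Pa. The largest additions could therefore substantially enlarge or break it, and more area conducts more even at unchanged permeability.

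We should read the trend as a real pressure-dependent rise in conductance, with the steady controls arguing against ageing. Reservoir shape doesn't undermine that. To see what kind of rise it is, we divide conductance by capacitance after subtracting stray capacitance: a flat ratio indicates added area, while a rising one indicates a leakier membrane or rim.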